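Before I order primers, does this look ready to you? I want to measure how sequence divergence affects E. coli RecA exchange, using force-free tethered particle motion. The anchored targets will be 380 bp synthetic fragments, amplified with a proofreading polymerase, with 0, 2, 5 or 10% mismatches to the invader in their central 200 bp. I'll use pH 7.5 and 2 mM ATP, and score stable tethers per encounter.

All four targets have something in common besides length: they are small, immobilized and double-stranded from tip to tip. Strands rarely manage to invade DNA presented that way, probably because they have no exposed bases from which to begin. If every member of a series fails for a shared reason, the differences among them disappear.

Your polymerase leaves blunt ends, so even the perfect match will give almost no exchange. You would get a flat line near background, which could be misread as indifference to mismatches. Moving to pH 6.5 would lift the perfect match to only about 5%.

I'd order extra, nested primers. For each variant, make a 380-nucleotide anchored strand and a matching 300-nucleotide outgoing strand that covers its centre. This leaves 40 single-stranded bases at both ends, which should be identical across the series and fully complementary to the invader. Gel-purify each hybrid. The perfect match should then give about 10–20% stable tethers, with around 1% in the absence of RecA.

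Since a bead might be held by a tail even when mismatches stall exchange, count only tethers that move like a full-duplex standard, and confirm the trend by measuring release of beads placed on the outgoing strands.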